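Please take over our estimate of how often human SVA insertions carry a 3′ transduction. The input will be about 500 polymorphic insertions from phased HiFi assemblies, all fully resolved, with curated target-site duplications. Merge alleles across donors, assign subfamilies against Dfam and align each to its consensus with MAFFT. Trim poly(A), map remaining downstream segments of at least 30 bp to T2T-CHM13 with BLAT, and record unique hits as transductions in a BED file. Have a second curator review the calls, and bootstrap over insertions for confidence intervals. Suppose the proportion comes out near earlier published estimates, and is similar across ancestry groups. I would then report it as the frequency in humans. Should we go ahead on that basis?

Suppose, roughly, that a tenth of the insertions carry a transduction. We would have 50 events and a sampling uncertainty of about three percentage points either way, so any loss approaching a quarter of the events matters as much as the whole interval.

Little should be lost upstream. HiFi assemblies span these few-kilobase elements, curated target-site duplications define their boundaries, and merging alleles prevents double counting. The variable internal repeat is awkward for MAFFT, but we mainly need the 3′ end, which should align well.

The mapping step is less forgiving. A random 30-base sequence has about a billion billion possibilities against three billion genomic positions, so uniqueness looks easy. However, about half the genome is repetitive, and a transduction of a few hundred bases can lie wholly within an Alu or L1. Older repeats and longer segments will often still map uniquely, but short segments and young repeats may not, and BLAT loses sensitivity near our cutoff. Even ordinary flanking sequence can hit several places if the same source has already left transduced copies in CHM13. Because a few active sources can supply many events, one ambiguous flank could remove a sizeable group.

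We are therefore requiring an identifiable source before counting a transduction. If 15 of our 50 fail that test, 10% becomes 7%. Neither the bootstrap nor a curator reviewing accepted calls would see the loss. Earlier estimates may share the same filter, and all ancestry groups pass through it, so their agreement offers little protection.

What about segments that never reach BLAT? The 30 bp floor reflects what we can map, and nothing we know here guarantees that a real transduction is that long. The first sequence after a parent's tail is its own target-site duplication, usually only about 10 to 20 bases, so a brief read-through could carry just that. We would score it as absent. Such a segment cannot be placed genome-wide, but with accurate sequence and curated boundaries we can compare it with the flanks of a few plausible parents.

Both filters risk an undercount of unknown size, so I would not report this proportion as the human frequency. I would make two changes. First, keep non-poly(A) segments of any length, calling short ones when they match the sequence just after a candidate parent's tail, with unrelated SVA flanks as a control for chance matches. Second, resolve multiple hits by setting aside those that are themselves transduced copies, recognizable by an adjoining SVA and poly(A) tail. Then report the rate among polymorphic insertions with and without the short calls, listing unresolved segments separately.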